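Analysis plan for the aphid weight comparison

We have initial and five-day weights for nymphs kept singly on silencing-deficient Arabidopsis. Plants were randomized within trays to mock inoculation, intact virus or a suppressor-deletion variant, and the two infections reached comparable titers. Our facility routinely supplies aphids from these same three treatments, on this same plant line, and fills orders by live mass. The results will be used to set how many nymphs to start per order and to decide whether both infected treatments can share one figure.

We will compare growth directly. A host mutation that equalizes titers causes trouble when growth on the mutant is used to explain a gene's role in normal infection, because similar weights can conceal a switch between deterrence and toxicity. That purpose would call for feeding recordings, recovery tests and a wild-type reference. Our decision concerns only the live mass obtained on the very line we tested. A milligram counts the same whatever limited the insect's growth, so weighing is sufficient.

1. We will check each record for treatment, tray and infection status. Deaths and missing aphids will be tabulated by treatment, since they reduce the harvest.
2. For each survivor, we will calculate relative growth rate as (ln final weight − ln initial weight)/5. Each plant carries one aphid and is one replicate.
3. We will fit a linear model with treatment and tray as factors, and inspect the residuals for unequal spread and possible weighing errors.
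4. We will estimate each infection's difference from mock, and the difference between infections, with 95% confidence intervals adjusted for the three comparisons.
5. We will calculate yield per starting nymph as total final live mass divided by the number placed. The ordered mass divided by this yield, rounded up, gives the number to start. Using the lower confidence limit for yield will provide a reserve.
6. The infected treatments will share a figure if the confidence interval for their yield ratio lies within our working tolerance of 0.9 to 1.1. Otherwise each will keep its own, because a nonsignificant difference alone does not demonstrate equivalence.

The report will give growth, survival and starting numbers for this plant line, aphid clone and pair of virus stocks. We will recalculate them if any of those materials changes.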